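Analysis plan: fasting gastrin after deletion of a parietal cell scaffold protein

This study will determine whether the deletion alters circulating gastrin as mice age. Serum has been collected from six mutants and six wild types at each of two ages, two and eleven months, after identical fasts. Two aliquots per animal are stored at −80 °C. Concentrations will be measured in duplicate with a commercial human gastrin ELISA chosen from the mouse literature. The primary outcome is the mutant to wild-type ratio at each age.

A human gastrin ELISA can miss real elevations in mice despite good calibration and prior publication. Evidence for this is limited, so we will test our kit directly. Alongside spike and dilution checks, we will assay four mice with established hypergastrinaemia and four matched normal mice. Their ratio, exp(mean ln positive − mean ln normal), with a log-scale Welch interval, must show clear separation of roughly the expected size before genotypes are compared. Otherwise, whatever the technical checks show, we will declare the run uninformative and retest unthawed aliquots by mouse-validated radioimmunoassay.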